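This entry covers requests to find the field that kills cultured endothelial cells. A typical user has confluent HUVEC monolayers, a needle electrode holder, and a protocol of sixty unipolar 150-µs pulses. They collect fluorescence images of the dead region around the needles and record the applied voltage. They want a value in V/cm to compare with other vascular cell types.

These lesions form because the field weakens with distance from each needle, so the border marks the lowest lethal field. Reading it correctly requires an undistorted field and a border that has not moved.

1. Pair a 1.2-mm cathode with a 0.5-mm anode, 2.2 mm between centers. Thin cathodes can collect bubbles at about 100 µs or longer, altering the field unpredictably.
2. Pulse in well-buffered medium to limit pH shifts, placing the border 0.3–1 mm out.
3. Apply propidium 2–4 hours later. Immediate staining counts recoverable cells, while overnight detachment and repopulation can shrink lesions and exaggerate the threshold.
4. Measure from the anode center, perpendicular to the electrode axis, because cells may peel at the cathode.
5. Simulate the actual electrodes, well, and liquid at 1 V. Multiply the field per volt at the border, 5 µm up, by the applied voltage. The result covers only that train in monolayers.
6. Verify these settings, since labs' findings vary. Check for gas and heating, confirm the threshold at a second voltage, and stain separate wells over 24 hours to select the largest lesion after resealing.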